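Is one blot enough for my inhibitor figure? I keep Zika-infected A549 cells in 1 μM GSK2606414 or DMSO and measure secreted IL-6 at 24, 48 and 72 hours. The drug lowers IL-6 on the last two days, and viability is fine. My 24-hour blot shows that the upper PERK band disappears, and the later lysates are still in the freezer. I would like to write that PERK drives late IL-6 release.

Thaw the later lysates first. In this system, expect GSK2606414 to partially lower IRE1α phosphorylation at 48 and 72 hours while sparing it at 24. Your blot covers the one time when the drug looks selective.

At all three times, probe PERK, phospho-IRE1α, total IRE1α and a loading control in mock and infected cells, with and without drug. Include thapsigargin controls treated both ways. Calculate R = phospho-IRE1α / total IRE1α, then percent inhibition = 100 × (1 − R with drug / R with DMSO). Use a paired test on log ratios from at least three independent experiments, and inspect the totals, since losing protein inflates R.

ATF4 and spliced XBP1 cannot substitute, because they fade while the sensors remain phosphorylated.

If phospho-IRE1α falls, titrate at that time and read both sensors, but be prepared to find no selective dose. In that case, report that both were affected, and test IL-6 after PERK depletion or an unrelated inhibitor. The evidence for this effect is limited and its mechanism is unsettled, so let your own blots decide the wording.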